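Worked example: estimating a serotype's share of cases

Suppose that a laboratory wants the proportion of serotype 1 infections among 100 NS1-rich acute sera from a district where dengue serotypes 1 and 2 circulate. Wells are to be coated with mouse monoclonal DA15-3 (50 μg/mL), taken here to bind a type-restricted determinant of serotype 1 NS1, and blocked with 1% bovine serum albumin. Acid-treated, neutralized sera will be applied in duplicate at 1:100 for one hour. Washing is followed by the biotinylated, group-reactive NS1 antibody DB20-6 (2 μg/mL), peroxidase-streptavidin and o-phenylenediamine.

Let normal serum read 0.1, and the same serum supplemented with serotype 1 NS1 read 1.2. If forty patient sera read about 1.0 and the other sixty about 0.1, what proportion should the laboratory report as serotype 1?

The controls share one normal serum, so their background cancels, but features peculiar to patient sera would not. One is anti-NS1 antibody, which could mask serotype 1 antigen. However, acid treatment dissociates complexes, and dilution limits rebinding. To change the count, masking would have to reduce NS1-rich sera completely to background. Variable masking should leave intermediate readings, and none appear.

Patients may also carry anti-mouse antibodies that bridge the capture and detection reagents without NS1. Interference strong enough to give 1.0 at 1:100 is uncommon and is unlikely to explain much of a tight cluster of forty.

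Finally, some patients have serotype 2 NS1, which neither control contains. DB20-6 would recognize it, but only if it remained in the well. Given the stated specificity of DA15-3, it washes away first, so one type-restricted antibody suffices to make the sandwich specific.

The laboratory should report 40 of 100, or 40%, as serotype 1, with a 95% confidence interval of roughly 30% to 50%. The other sixty are presumably serotype 2, although this assay does not type them directly.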